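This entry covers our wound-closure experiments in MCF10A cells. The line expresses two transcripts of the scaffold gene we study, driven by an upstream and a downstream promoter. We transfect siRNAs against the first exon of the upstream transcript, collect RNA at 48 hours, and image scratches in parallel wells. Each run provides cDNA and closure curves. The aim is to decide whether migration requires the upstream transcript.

1. Transfect four siRNAs per isoform separately, because two can agree misleadingly. Include a pool against both isoforms and two independent non-targeting transfections to gauge noise.

2. Assay both transcripts and a shared region for every siRNA. This step matters most. Despite its separate promoter, the downstream transcript often rises or falls depending on the siRNA, usually by less than the target changes.

3. Calculate target level T and sibling level S as 2^(−ΔΔCt), and report both with T/S. Assuming S = 1 understates the skew when the sibling rises and exaggerates selectivity when it falls.

4. Run three independent transfections, counting recurring shifts beyond control variation as real. Evidence is too limited to predict their size.

5. Check that the shared region approximates fT + (1 − f)S, where f is the target's baseline fraction. This tests whether the assays agree.

6. Keep siRNAs that lower the target absolutely and relative to its sibling. Similar falls amount to whole-gene knockdown.

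7. Compare closure with T, S and T/S. Attribution is strongest when the defect survives either sibling direction and differs from downstream-transcript knockdown.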